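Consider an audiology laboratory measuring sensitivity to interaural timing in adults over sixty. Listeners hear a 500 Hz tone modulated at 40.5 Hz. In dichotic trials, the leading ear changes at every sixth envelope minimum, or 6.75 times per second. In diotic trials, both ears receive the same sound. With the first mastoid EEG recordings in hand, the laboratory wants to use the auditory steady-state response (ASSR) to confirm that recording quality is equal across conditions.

Matching the envelopes does not ensure matching ASSR measurements. The response to the changes of side contains harmonics of 6.75 Hz, and the sixth coincides with 40.5 Hz. No increase in epoch length can resolve them. An ASSR of amplitude A and a harmonic of amplitude H, at relative phase φ, yield

measured amplitude = sqrt(A² + H² + 2AH cos φ).

Even a weak harmonic thus moves the peak by about H cos φ. A solitary phase change can briefly suppress the ASSR, but with regular switching at these settings, expect the dichotic peak to be modestly larger. Of the following steps, the first matters most.

1. Raise the modulation rate to 81 Hz and switch at every twelfth minimum. The harmonics have largely faded at this frequency, so the ASSR becomes a safer quality check. The switching response may also grow, though its signal-to-noise ratio need not improve.
2. Interleave diotic trials with phase jumps of the same size, applied identically to both ears, to match monaural disruption.
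3. Use epochs holding whole switching cycles, such as eight seconds for 54 switches. Average the complex spectra, and only then take magnitudes.
4. Examine all harmonics in both conditions, especially those flanking the ASSR. These lie at 74.25 and 87.75 Hz in the new design, and at 33.75 and 47.25 Hz in the original.
5. Compare dichotic flanking peaks with the ASSR difference between conditions, rather than the full ASSR. Similar sizes make overlap plausible. Subtracting magnitudes is not a valid correction, because it ignores phase.
6. Where overlap is plausible, estimate envelope encoding from diotic trials, and assess quality from nonharmonic bins and artifact rejection rates.

The frequencies certainly coincide, but this has not been directly shown to cause the increase. Flanking peaks could also arise if switching periodically modulates the ASSR. The evidence is narrow, so verify the direction with other rates, electrodes or listeners, and do not extend it to isolated or irregular switches.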